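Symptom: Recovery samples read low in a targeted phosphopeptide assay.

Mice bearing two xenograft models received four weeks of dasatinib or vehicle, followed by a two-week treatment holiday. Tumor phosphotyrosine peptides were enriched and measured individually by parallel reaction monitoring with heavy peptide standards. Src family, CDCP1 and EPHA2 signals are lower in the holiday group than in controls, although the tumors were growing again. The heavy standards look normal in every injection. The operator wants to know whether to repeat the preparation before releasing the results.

Likely cause: The decrease is probably biological. A holiday long enough to clear dasatinib from plasma does not guarantee restored signaling. After prolonged dosing, its targets and their substrates can stay less phosphorylated for one to three weeks, whichever instrument measures them. Neither renewed growth nor an absence of shared RNA changes rules this out.

Action: Keep the data and analyze the holiday group as treated.

1. Confirm that you have about four or five tumors per arm per model, all frozen immediately. Unequal ischemia can create phosphotyrosine differences. Tabulate size and time since the last dose.
2. Divide each endogenous signal by its heavy standard, then correct for input using total peptide or unmodified peptides from the enrichment supernatant. Never scale to the panel median, because a panel rich in drug targets may fall as a whole.
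3. Calculate log2(corrected treated signal / mean corrected vehicle signal) separately for each model. Test sites across models with Benjamini–Hochberg correction, and verify the sign in both.
4. Check for a joint decline in Src family kinases and substrates, including tensin, annexin and delta-catenin where measured. Reserve kinase enrichment for discovery data, since a handpicked panel biases it.
5. Inspect DDR1 and the other ephrin receptors, which should also be low. Compare with tumors given an unrelated drug if available, expecting a different pattern.
6. Check whether total protein levels, tumor size or immune infiltration explains the difference. Repeat the preparation only if the input or handling checks reveal a fault.

Reporting: Describe a coherent decrease as suppression persisting two weeks after dosing, and remove the label "recovered." It does not establish that growth depends on Src. Support for this behavior is limited and may not carry over to short courses or other inhibitors. Determining its duration, and whether drug remains in the tissue, takes staggered collections and tumor drug measurements.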